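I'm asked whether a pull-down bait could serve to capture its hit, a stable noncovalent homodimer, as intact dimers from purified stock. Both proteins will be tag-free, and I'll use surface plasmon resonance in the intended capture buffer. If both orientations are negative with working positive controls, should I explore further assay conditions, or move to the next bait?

The usual fear is binding through a tag, but neither protein will have one. More interesting is that the target is paired, since pairing conceals surfaces and makes their binders look inert. A bait can catch monomers in lysate and then fail both ways on a chip, apparently because its site is between the subunits. If I were judging whether the hit was real, I'd split the immobilized dimer with acid, check that the signal halved, and reinject.

But that blind spot misleads only when monomer binding would count. I need to capture intact dimers, and a bait that binds only separated subunits is as useless for that as one that binds nothing. I'll run the two ordinary orientations and, if both are negative, move to the next bait.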